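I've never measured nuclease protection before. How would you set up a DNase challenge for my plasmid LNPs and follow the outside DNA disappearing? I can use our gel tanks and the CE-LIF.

I'd run a DNase I time course, stop it with EDTA, then open the particles and measure the surviving plasmid. Start on agarose, which shows protection and nicking together, and use CE-LIF for better numbers once the conditions work.

Use about 20 ng/µL total DNA in 10 mM Tris at pH 7.5, 2.5 mM magnesium chloride and 0.5 mM calcium chloride. Start with 1 U DNase I per µg DNA at 37 °C, and titrate on naked plasmid until it disappears in 5 to 10 minutes. Match the salt to your samples, since PBS slows the enzyme. Take 10 µL aliquots before adding enzyme and at 2, 5, 15, 30 and 60 minutes, straight into EDTA at 20 mM final, on ice.

Alongside, run LNPs without enzyme, naked plasmid with enzyme, and LNPs opened with 0.5% Triton X-100 before digestion. The last two should digest completely. Also include LNPs spiked with naked plasmid, to show that outside DNA is digested with particles present.

Split each aliquot. Run half intact on 0.8% agarose to watch the free band disappear. Treat the other half with 0.5% SDS and 0.2 mg/mL proteinase K for 20 minutes at 55 °C, then run it to see what survived. Always stop the enzyme before opening the particles, or protected DNA gets digested too. Post-stain, because SDS can disturb dyes in the gel.

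Protection is the surviving DNA divided by the no-enzyme control, summing supercoiled, nicked and linear forms. Expect a quick drop to a plateau near your encapsulation percentage. A continuing decline suggests leaky particles or incomplete digestion, so repeat with more enzyme and check size by DLS.

For CE-LIF, clean up the lysed samples to remove detergent and salt, add an internal standard before cleanup, and use a sieving gel with an intercalating dye. If you only want outside DNA kinetics, PicoGreen on the stopped, unlysed aliquots is quicker, though it won't show nicking.

To follow outside DNA by CE in the unlysed aliquots, use a neutral-coated capillary with 25 mM Tris, pH 8.0, and 1:10,000 SYBR Green, starting at −10 kV with 0.6 psi forward pressure. Free DNA should arrive first, whereas on bare silica at normal polarity with pressure it can hide under the stained particles. This may need tuning for your formulation, so check that a plasmid spike enlarges the early peak and DNase removes it.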